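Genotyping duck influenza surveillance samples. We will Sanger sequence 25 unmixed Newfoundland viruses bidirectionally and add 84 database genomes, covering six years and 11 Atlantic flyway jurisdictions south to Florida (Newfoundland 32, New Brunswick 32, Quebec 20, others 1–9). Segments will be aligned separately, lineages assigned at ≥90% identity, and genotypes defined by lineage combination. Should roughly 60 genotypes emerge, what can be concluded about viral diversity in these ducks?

If a finding of 60 genotypes among 109 viruses were to mislead despite clean bidirectional reads, the fault would probably lie in how the collection was assembled, which sequence checks cannot see. Pooling sites from Newfoundland to Florida could add together populations that are distinct but individually uniform.

The sample counts limit that explanation. Eleven jurisdictions with one or two genotypes each would yield at most 22. Moreover, 84 viruses come from three neighbouring provinces. Even if all 25 remaining viruses had unique genotypes, about 35 would have to occur in Newfoundland, New Brunswick and Quebec, averaging around a dozen per province at the least. Migration also connects these sites, making isolated, uniform populations unlikely. Turnover across six years will contribute to the total, so the count describes the whole period, but geography alone cannot account for it.

A second unseen step is the assembly of the database genomes, since a mixed infection could produce a false segment combination. Dozens of the 84 records would have to be artefacts to overturn the finding, which is unlikely, and such mixtures would themselves require different lineages to be circulating together. The identity cutoff could also split a few borderline sequences, but 90% is a coarse threshold. It merges considerable variation and misses reassortment within lineages, so it is more likely to understate diversity than inflate it.

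Roughly 60 genotypes would therefore support the conclusion that these ducks carry highly diverse influenza viruses, with frequent reassortment indicated wherever the same segment lineages recur in different combinations. At fewer than two viruses per genotype, further sampling would almost certainly find more. The conclusion applies most firmly to eastern Canada over the six years sampled, while the sparsely sampled jurisdictions cannot be ranked individually. Tabulating genotypes by place and year would show how much diversity circulated simultaneously and how much reflects replacement.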